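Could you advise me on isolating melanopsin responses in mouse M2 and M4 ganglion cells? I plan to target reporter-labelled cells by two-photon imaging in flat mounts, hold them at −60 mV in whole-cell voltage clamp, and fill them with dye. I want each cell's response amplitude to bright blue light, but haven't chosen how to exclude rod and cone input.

The standard choice, synaptic blockade, raises the question of whether your signal depends on a further step that a weak response might never set off. On extracellular arrays that step is spiking. Small melanopsin currents probably cannot reach threshold alone, so types like yours can vanish. Reports differ, and array users should check by adding a drug-free comparison of cone-matched, rod-saturating spectra, accepting cells that pass either test.

That loss requires a spike threshold between the current and the measurement. In voltage clamp you record the current itself, including currents too small to fire the cell.

So use ordinary blockade. Apply 80 µM DNQX and 130 µM DL-AP4, confirm that the fast synaptic response disappears, and measure the slow inward current to 10 s steps of 460 nm light.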